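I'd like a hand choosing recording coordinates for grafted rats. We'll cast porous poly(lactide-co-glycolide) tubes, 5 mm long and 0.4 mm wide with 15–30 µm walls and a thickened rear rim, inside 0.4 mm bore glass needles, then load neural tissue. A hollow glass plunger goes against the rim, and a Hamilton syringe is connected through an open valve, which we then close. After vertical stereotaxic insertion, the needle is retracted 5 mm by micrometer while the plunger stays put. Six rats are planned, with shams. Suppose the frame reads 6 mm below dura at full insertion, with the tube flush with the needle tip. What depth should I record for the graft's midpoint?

Let's ride along with the tissue. Once loaded, it sits in medium inside a wet polymer sleeve, surrounded by glass. Oxygen gets in mainly through the ends, so a long wait would hurt its survival, and we should load shortly before insertion. Waiting doesn't move it, though. We connect the syringe with the valve open, so it feels no pressure pulse, and closing the valve holds the fluid column behind it still. On the way down, the glass takes the force of penetration.

Now the needle withdraws, and we might worry that friction drags the sleeve upward or crumples it. The plunger blocks upward travel at the thickened rim, so the wall would have to collapse. Its cross-section is roughly 0.025 mm², and if we allow porous PLGA a rough strength of 1 MPa, it bears about 25 mN. Spread over some 6 mm² of glass contact, that requires about 4 kPa of drag. Slow sliding on wet glass should produce far less. The bore also braces the loaded section against bending, and the drag falls as the tube emerges. A tube bonded to the glass during casting would be different, but that should be obvious on a bench release.

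Could the tissue be sucked up out of its sleeve? The plunger stays put and the valve is shut, so there is no piston stroke to draw it back. Over the next few minutes, the brain closes around the tube, taking up the thin gap left by the glass. The tissue ends up essentially where we carried it.

So we have the front end at 6 mm and the rear end at 1 mm. Assuming the frame reading refers to the needle tip and the tissue fills the tube evenly, we record the graft's midpoint as 3.5 mm below dura.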